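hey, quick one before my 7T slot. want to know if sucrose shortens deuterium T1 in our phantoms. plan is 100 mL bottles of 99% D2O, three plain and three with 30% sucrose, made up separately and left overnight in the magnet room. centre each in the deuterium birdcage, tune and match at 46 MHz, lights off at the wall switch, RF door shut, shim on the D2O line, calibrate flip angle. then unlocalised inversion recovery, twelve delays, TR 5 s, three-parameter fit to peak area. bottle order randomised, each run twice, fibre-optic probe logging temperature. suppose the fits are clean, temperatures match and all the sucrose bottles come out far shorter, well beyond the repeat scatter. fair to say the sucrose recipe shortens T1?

Deuterium in plain D2O has a T1 of roughly 0.4 to 0.5 s at room temperature, so a 5 s TR spans about ten time constants. Incomplete recovery is therefore unlikely to matter with sensible delays, and it matters even less if sucrose speeds relaxation. Flip calibration and the three-parameter fit accommodate imperfect inversion across the bottle.

Radiation damping deserves a look, because 100 mL of nearly pure D2O in a tuned coil could drive its own magnetisation back early. Deuterium's low gyromagnetic ratio makes this roughly a hundred times weaker than for water protons at equal coil quality and filling. A filling factor of 0.05 and a quality factor of 100 give a rough damping rate of 0.2 per second, against a relaxation rate above 2 per second. Sucrose adds almost no conductivity and lowers the deuteron concentration, so damping should be similar or slightly weaker in those bottles. It could hardly make them look far shorter.

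Exchange also changes what contributes to the peak. Thirty percent sucrose is about 1 M, supplying roughly 8 M hydroxyl sites against about 90 M water deuterons. Some deuterons will therefore sit on slowly tumbling sugar and relax quickly, but that is a real effect of the recipe. So is slower water rotation in a solution roughly three times as viscous. Both favour faster quadrupolar relaxation, beside which dissolved oxygen and the added protons contribute very little. Temperature shifts T1 by only a few percent per degree, and it is matched and logged. Shim differences alter linewidth while largely preserving area, and randomised order guards against drift.

None of these risks plausibly explains a large, consistent difference across separately prepared bottles, so go ahead as planned. Given the stated outcome, it is fair to say with high confidence that the sucrose recipe shortens deuterium T1 in these phantoms at 7 T and the measured temperature, whichever mixture of slower motion and exchange is responsible.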